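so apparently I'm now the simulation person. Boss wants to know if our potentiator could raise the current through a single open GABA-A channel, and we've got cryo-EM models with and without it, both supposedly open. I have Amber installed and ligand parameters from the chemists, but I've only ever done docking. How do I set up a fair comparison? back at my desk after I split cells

Compare chloride flow under identical applied voltages.

1. Match the models' residues and protonation, keep GABA bound, and check both pores with HOLE, since many GABA-A structures are desensitised.

2. Build both in CHARMM-GUI with POPC, 150 mM NaCl and force fields compatible with your ligand parameters.

3. Equilibrate for 50 ns, then relax for about 1 µs without backbone restraints or voltage, until the extracellular side entrances' widths plateau. These may start too narrow, throttling current and skewing your comparison. If the pore collapses, try weakly restraining only its backbone.

4. Pick two late, still-open snapshots per model and restrain each backbone there (5 kcal/mol/Å²). Run five 300 ns replicates each at ±250 mV and constant volume, using Amber's efz field. Unexpected rectification suggests constricted entrances.

5. Count crossings, taking errors across replicates and snapshots. Expect roughly 40 per microsecond, so differences below about 50% need more sampling.

6. Repeat the bound model without potentiator to separate direct from conformational effects.

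Tell your boss that most potentiators increase open probability rather than unitary current, which single-channel recordings would distinguish directly.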